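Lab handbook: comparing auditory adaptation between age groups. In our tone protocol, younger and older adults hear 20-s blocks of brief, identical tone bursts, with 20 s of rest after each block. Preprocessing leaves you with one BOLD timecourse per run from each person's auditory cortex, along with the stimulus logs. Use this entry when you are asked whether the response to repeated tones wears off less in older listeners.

1. Convert each block to percent change from the mean of −4 to 0 s before onset. Check that the signal has recovered by then, since a shifted baseline biases every measure.

2. For each listener, average 4–6 s after onset (transient), 12–20 s (sustained) and 26–30 s (offset). Never omit the offset. Every tone leaves an undershoot that subtracts from later responses, lowering the plateau while largely sparing the first peak. The dip after the block is your view of that undershoot.

3. Confirm the windows on the timecourse pooled across ages, so that group differences cannot steer your choice. Avoid an early window of 8–12 s, which can already contain undershoot.

4. Compare groups on all three windows and on sustained minus transient. Unequal transients suggest that responsiveness or gain contributes. Equal transients do not settle the question, because a group with a weaker undershoot has a higher plateau even when adaptation is identical. Subtracting or dividing by the transient leaves this intact.

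5. If offsets may differ, repeat the sustained comparison in subgroups matched on offset, and also fit sustained ~ group + transient + offset. This step matters most. Altered adaptation becomes more credible if the gap persists with comparable transients and offsets, judged by confidence intervals. Adjustment can also remove real effects that share a cause with the undershoot.

6. Simulate the protocol without adaptation to see whether undershoot alone could suffice. Convolve an event of 1 for one second and −0.20 for three seconds with a single-gamma filter peaking at 5 s, then with the tone train. Vary only the negative amplitude to approximate each group's offset, and look for the sustained gap. Read this qualitatively, as the parameters are not unique.

7. Report cautiously, because evidence for this approach is limited. Both mechanisms can coexist, undershoots may be neural or vascular, and a positive offset needs another explanation.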